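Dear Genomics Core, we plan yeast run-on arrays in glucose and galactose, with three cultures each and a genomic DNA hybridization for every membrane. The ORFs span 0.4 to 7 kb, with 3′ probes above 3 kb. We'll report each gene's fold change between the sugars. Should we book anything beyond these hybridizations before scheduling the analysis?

Uneven spotting between membranes is the usual concern, but your genomic DNA hybridizations cover that.

Your genes also vary widely in size, and when size leaks into a score, it can pass for the property of interest. Normalized run-on declines with ORF length more sharply than Pol II ChIP, overrating short genes. To rank one gene's rate against another's, you would need ChIP data, so that you could remove the difference between the assays' length curves for each probe type.

That error requires different lengths on the two sides of a comparison, however. Your ratios have the same ORF and probe above and below the line, so the constant bias cancels. Book the six run-ons and their genomic DNA hybridizations, normalize as usual, and go straight to fold changes.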